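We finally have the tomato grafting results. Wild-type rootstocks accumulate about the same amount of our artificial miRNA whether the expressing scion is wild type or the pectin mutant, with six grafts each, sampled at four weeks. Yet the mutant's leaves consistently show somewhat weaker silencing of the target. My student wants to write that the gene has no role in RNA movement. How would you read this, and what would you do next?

I wouldn't write that. The grafts show no detectable effect on long-distance accumulation at four weeks, but they say little about cell-to-cell movement in leaves. If the amiRNA is made in companion cells, it enters the phloem mostly through primary plasmodesmata. A pectin defect could spare those while impairing secondary plasmodesmata, which form across existing walls, as between epidermis and mesophyll. That can happen in Arabidopsis, but needs checking in tomato. A late sample can also hide slower delivery, and six grafts could miss a modest difference.

My best bet is a defect in local spread, provided the amiRNA has to move to reach its target in those leaves. If your promoter is constitutive, lower production or activity becomes the better explanation. Altered leaf anatomy or baseline target expression could also weaken apparent silencing.

I would work in this order:

1. Measure mature amiRNA, precursor and target mRNA in stage-matched leaves from about six plants per genotype, including siblings without the transgene. Use the same insertion at the same zygosity. Normal amounts leave movement or activity. Less amiRNA points to production or stability, but doesn't exclude a movement defect.
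2. Find out where silencing weakens, using dissected veins and interveinal tissue or in situ hybridisation. Normal silencing in source cells with a steeper decline away from them supports a movement defect, as does a lower ratio of amiRNA in receiving to producing tissue than in wild type. Weakness in the source cells too suggests impaired activity or supply.
3. Test permeability independently by bombarding free GFP with a cell-restricted marker, scoring 30 to 50 sites across several plants per genotype. Score spread into the mesophyll separately, since a defect can be specific to one interface. Add aniline blue staining for callose, and compare cell sizes. Normal GFP spread would not exclude an RNA-specific effect.
4. Repeat the grafts only if you want a firm systemic claim. Sample at about one, two and four weeks, remove rootstock shoots, and include non-expressing scions for background. Mutant rootstocks would test unloading, which your present design doesn't.

For now, your student could write, "The mutation in the scion did not detectably alter amiRNA accumulation in wild-type rootstocks four weeks after grafting," and give the ratio with its confidence interval.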